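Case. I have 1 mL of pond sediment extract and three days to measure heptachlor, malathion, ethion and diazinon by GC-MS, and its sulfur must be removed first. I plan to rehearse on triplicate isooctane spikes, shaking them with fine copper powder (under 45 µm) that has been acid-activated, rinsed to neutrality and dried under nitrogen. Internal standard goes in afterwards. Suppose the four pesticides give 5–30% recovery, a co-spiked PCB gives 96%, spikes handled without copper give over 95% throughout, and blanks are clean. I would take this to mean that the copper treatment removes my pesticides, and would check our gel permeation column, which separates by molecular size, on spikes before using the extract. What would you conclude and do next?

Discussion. Something in the copper step is costing 70–95% of the pesticide signal. Could it be ordinary handling? Spikes without copper recover above 95%, and the PCB survives the treatment, so evaporation, spillage and solvent trapped in the powder do not fit. Adding the internal standard afterwards means its own loss on copper cannot distort the result. Leftover acid is unlikely after rinsing to neutrality.

The chemistry also makes sense. I know that the three organophosphates contain sulfur that can bind to copper, and that active metal can attack heptachlor's reactive chlorine, whereas PCBs are much more inert. Copper fines might instead reach the inlet and destroy the pesticides there, but a contaminated inlet should also harm untreated spikes run afterwards. Either route would count against this procedure.

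The larger untested assumption is that clean isooctane predicts what happens in the extract. Sulfur and sediment organics could coat the copper and protect the pesticides, so the rehearsal may exaggerate the loss. Yet complete sulfur removal needs excess active copper, which leaves surface available to attack them. Any protection would depend on an unknown sulfur load. With only 1 mL and three days, I would not stake the sample on it, nor spend time distinguishing adsorption from degradation.

Would gel permeation do better? Size alone seems an unpromising way to separate sulfur from fairly small pesticides. However, I know that on the usual polystyrene gels sulfur elutes late, after these kinds of analytes, and that this is an established cleanup. It involves no reactive metal. The collection window and subsequent concentration could still lose some material, but those are what the proposed spike check would reveal, and it should fit the time available.

I am confident that this copper treatment causes the losses in the spikes, and that abandoning it is sensible. I would go ahead with the column check, including sulfur in the spikes so that the same runs establish where to stop collecting. Once the pesticides come through with good recovery ahead of the sulfur, I would run the extract.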